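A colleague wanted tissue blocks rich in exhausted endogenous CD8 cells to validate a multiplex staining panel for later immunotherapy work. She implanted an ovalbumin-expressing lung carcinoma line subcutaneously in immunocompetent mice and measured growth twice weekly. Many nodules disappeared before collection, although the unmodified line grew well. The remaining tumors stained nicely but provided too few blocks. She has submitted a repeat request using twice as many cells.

The larger inoculum may still succumb to early CD8 attack. I recommend one intraperitoneal 200 µg dose of depleting anti-CD8 at implantation, which can let every graft survive. Collect around three weeks, when returning CD8 cells should populate the tumors heavily and show exhaustion markers. Pilot this against isotype, as transfer between lines is uncertain.

Her later therapy experiments need undepleted, equally treated controls and CD103 staining. Temporarily suppressing the implantation response can forfeit cures from radiation plus anti-CTLA4, though that pairing remains untested when started three weeks after depletion.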